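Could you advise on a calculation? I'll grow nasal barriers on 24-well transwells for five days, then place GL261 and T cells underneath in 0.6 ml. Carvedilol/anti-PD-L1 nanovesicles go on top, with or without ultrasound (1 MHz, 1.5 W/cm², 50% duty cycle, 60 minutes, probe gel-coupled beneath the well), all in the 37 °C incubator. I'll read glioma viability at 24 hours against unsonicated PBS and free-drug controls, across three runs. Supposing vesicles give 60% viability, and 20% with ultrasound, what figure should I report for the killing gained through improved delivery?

The tempting subtraction is 60 minus 20, or 40 percentage points, but that credits delivery with everything ultrasound does. Could the exposure kill cells by itself? With the probe beneath the well, the beam passes through the glioma and T cells before it reaches the barrier.

At 50% duty, you average 0.75 W/cm². Over a well of about 1.9 cm² for an hour, that is roughly 5 kJ of incident energy. Your 0.6 ml needs only about 2.5 J to warm by a degree. Much of the energy won't be absorbed, and heat will escape, but the plastic and probe also warm up, and you start only about six degrees below damaging temperatures. Reflection at the air surface adds standing waves, which can encourage cavitation and detach cells. Direct injury could plausibly explain much or all of the difference, and your unsonicated controls wouldn't reveal it.

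I'd add PBS plus identical ultrasound, ideally with a sonicated free-drug arm too, and measure medium temperature, barrier resistance and vesicle transport. If ultrasound alone left 33% viability, independent effects would give 0.33 × 0.60, or about 20%, with no delivery gain at all. Cleaner still, sonicate the inserts over cell-free medium, then transfer both insert and medium to the target cells.

From this design, you can't report any figure for improved delivery. You can report only that adding ultrasound lowered viability by 40 percentage points, with the cause unresolved.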